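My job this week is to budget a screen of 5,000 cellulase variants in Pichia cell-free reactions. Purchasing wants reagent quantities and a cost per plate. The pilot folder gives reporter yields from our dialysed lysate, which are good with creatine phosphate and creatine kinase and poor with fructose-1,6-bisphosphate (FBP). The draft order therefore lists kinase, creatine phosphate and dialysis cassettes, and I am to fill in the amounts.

Every quantity depends on that ranking, and dialysis may have created it. FBP feeds glycolysis, which probably loses essential small molecules through the membrane, while the creatine system is self-sufficient. Buying NAD and phosphate is unlikely to compensate, and NAD can depress crude-lysate yields.

Before costing anything, I will remake lysate, dialyse only part, and run both sources in both parts with one reporter. Undialysed lysate with FBP could roughly double the creatine yield, though that is not well established. If it even draws level, and our assay tolerates crude lysate, I can drop the kinase and cassettes.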